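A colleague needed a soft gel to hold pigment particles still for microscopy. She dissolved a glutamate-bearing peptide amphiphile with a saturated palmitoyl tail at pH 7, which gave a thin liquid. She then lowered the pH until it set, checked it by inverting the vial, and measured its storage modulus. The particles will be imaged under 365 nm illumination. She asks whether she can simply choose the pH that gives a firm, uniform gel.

She can. Acidifying to force gelation becomes a concern when an amphiphile must then polymerize through diacetylene groups, because stronger assembly can apparently pack them in a less reactive geometry. Her amphiphile has a saturated tail, so there is no such reaction to lose, and the light serves only for imaging. The gel gets its strength from assembly, which her measurements assess directly. She should choose the pH that gives adequate stiffness and even texture, confirm that the particles stay still, and proceed with the microscopy.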